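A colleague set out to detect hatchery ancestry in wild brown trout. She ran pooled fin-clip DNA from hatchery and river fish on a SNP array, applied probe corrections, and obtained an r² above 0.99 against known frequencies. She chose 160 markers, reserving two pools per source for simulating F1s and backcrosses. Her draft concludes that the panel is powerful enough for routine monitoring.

That conclusion is premature. Despite high r², noise and possibly missed rare alleles can inflate Fst, including in reserved pools. She should measure the inflation using trout typed both singly and pooled. Then she should change frequencies of 0 and 1 to 0.025 and 0.975 and redraw every frequency f from Beta(kf, k(1 − f)), accepting the first value nearer than f to the other stock's frequency. Starting at 200, she should lower k until panel Fst falls by at least that inflation, then rerun the simulation as a conservative, heuristic check.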